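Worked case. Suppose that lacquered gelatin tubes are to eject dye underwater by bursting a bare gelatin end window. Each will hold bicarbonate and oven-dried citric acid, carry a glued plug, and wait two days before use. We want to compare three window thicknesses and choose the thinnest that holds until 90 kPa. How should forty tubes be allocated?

Before dividing them, notice that the part being rated soaks during its own test. If a material loses strength as it soaks, its failure pressure depends on how quickly it is loaded, and replication cannot remove that bias.

This probably explains why drying citric acid monohydrate lowers the burst pressure of lacquered capsules by about 60%: without its crystal water, gas forms slowly while the outlet softens. In tubes, this is only a suspicion, but it could make us reject an adequate window.

Spend ten tubes of one thickness on finding out, five with dried acid and five with undried monohydrate. Record pressure against time while they are fresh. Later, weaker bursts with dried acid would support the suspicion. In that event, make ten tubes per thickness with undried acid, assemble and heat-seal them in foil at 15–19% relative humidity, and store them at room temperature without desiccant.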